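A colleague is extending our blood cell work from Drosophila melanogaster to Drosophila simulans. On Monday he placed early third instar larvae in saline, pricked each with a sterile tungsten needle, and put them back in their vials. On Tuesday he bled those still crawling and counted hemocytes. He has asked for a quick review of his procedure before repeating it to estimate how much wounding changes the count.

The saline step needs attention. Melanogaster larvae at this stage regularly expel gut and fat body when pricked in PBS, however practiced the operator. If simulans does too, his counts mix responses to a small wound with responses to organ damage. He should try pricking under mineral oil, followed by ten minutes in the oil on ice before feeding, with matching treatment for unwounded animals. The benefit is a bench observation and is unconfirmed in simulans, so he should compare both media for protruding tissue and next-day survival before choosing.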